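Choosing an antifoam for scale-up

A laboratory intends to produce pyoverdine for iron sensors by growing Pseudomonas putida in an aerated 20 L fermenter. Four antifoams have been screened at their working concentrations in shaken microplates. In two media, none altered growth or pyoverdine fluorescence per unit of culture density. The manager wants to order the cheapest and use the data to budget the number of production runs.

Both the purchase and the budget assume that an antifoam with no effect in wells will have none in an aerated vessel. Wells, however, can be short of oxygen in either medium. If that caps pigment output in the controls, an additive that would cost much of the fermenter's yield may look harmless. Whether P. putida behaves this way is uncertain, but checking is cheap.

Before ordering, retest all four antifoams in Erlenmeyer flasks filled to one-tenth, such as 25 mL in 250 mL, at about 180 rpm. Run plates beside them with the same inoculum, screening medium and temperature. Use at least three biological replicates and separate vehicle controls for each format. Sample at equivalent growth phases, subtract antifoam-only blanks, and divide fluorescence by density. Then calculate R, the treated value over its own control, with a confidence interval. The percentage loss per unit of biomass is 100 × (1 − R).

Choose the cheapest antifoam whose intervals exclude an unacceptable loss. Where only flasks show a loss, establish the dose response there. Confirm yield in a pilot fermentation before fixing the budget.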